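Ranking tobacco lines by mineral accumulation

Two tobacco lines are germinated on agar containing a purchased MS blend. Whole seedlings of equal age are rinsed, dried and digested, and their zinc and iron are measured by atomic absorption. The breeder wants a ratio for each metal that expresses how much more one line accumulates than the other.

Write the measured content of line A as M_A(c) = B_A × f_A(c). Here B is its content on standard MS, c is the medium's citrate concentration, and f is its response to citrate, with f(0) = 1. Comparing it with line D gives

R(c) = (B_A / B_D) × [f_A(c) / f_D(c)].

A common medium removes the second factor only if both lines respond alike or c is zero. Neither is assured. Purchased blends can supply some 50 µM citrate despite its absence from the MS formula, and in Arabidopsis citrate can diminish iron and shift a genotype zinc ratio roughly twofold.

To obtain R(0), therefore, make MS from its component salts. To obtain the second factor, grow both lines on portions of that batch containing 0, 50 and 100 µM citrate, matching pH and age, with at least three pools each. Calculate R(c)/R(0) and test the line-by-citrate interaction on log contents.

Values near one support a single ranking. Otherwise, report each ratio with its citrate concentration. The Arabidopsis evidence is slight, so this test must establish whether tobacco responds at all.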